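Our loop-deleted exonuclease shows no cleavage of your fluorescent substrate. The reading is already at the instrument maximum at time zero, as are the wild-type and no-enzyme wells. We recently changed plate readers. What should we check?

The detector is almost certainly saturated, probably because the new reader's gain is too high, so you can't judge the mutant yet.

1. Lower the gain until intact and fully digested substrate both read below about 80% of maximum, then keep it fixed.
2. Read buffer alone. If it also saturates, check wavelengths, bandwidths and filters for excitation light leaking through, and use black plates.
3. If only substrate wells saturate at low gain, dilute the substrate tenfold.
4. If intact and digested substrate read alike once on scale, suspect degradation or, for a quenched duplex, poor annealing. Try a fresh aliquot.

Once wild type gives a clear time course against a flat no-enzyme control, retest the mutant at equal and tenfold higher concentrations. A denaturing gel can confirm cleavage independently.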